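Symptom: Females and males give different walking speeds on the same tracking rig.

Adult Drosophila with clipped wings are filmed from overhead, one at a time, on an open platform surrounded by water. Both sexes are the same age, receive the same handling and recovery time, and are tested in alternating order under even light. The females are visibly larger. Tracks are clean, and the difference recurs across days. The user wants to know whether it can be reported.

Compare the sexes directly, using one mean speed per fly, allowing for recording day and giving the difference with its confidence interval. Body size becomes an apparatus concern in covered arenas, where a low lid can distort female walking more than male walking and imitate a sex effect. These flies are on an open platform, so there is no ceiling to confine either sex. No height pilot or rebuild is needed. Report the result as a sex difference in the walking speed of wing-clipped flies under these conditions.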